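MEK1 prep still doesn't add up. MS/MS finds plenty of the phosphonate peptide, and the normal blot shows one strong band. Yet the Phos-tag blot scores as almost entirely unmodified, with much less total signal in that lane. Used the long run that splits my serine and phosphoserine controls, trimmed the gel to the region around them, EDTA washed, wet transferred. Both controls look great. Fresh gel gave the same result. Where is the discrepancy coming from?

I think you trimmed off the phosphonate band. The phosphonate form can run far slower than phosphoserine on Phos-tag, so a long run could leave it above the region bracketed by your controls, and spread it thin as well. You would then blot only the unmodified fraction, explaining both the low score and the missing signal. A normal gel puts everything in one band.

Repeat with a shorter run, even if your two controls merge. Try 100 to 120 minutes at 25 mA on an 8% gel, then adjust, since spacing depends on the protein and gel. Blot the entire gel, including the wells and stacking boundary, and Coomassie stain a duplicate half.

- If a higher band appears on both stain and blot, that is your missing signal. Score it as upper / (upper + lower), including any broad zone.
- If it appears only on the stain, it is transferring poorly. Use three 10 minute washes with 10 mM EDTA and one without, then transfer longer with up to 0.05% SDS. With purified MEK1, you can simply quantify the stain.
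- If material is smeared, shorten the run further. If that fails or it is stuck near the top, try a half and a quarter of your Phos-tag concentration.

On a separate long run, lambda phosphatase should collapse your phosphoserine control and leave the phosphonate shifted. MS/MS shows that the modified peptide is present without establishing its share, so use intact mass if you need an independent estimate. I wouldn't remake the prep yet, and check that the Phos-tag lane total matches equally loaded controls before trusting a percentage.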